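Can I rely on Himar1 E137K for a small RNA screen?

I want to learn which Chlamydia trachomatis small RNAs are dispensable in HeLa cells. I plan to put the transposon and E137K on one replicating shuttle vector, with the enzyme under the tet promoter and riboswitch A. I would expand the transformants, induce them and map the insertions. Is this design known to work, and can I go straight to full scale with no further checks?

Yes, it works. E137K transformants survive passage, expand and produce chromosomal insertions in both C. trachomatis biovars. Keep glutamine at position 131, because adding Q131R gives C9, whose transformants die out uninduced in at least one strain.

Induce at 24 hours post-infection with 2 mM theophylline and 10 ng/ml anhydrotetracycline (2 ng/ml is also given for this recipe). Finish expanding first, since the plasmid can eventually be lost under induction.

You needn't compare enzymes again, but your own construct still deserves the routine pilot. Passage a few independent, uninduced transformants beside a healthy empty-vector control for the length of production. Select for the backbone marker and count inclusions each time. Then confirm that induced cultures contain more distinct chromosomal insertions than uninduced ones.

That count matters for small RNAs, because a sparse library misses short genes by chance, and how much yield E137K sacrifices in Chlamydia is unsettled. Go ahead with your design, and let the pilot's insertion count set the number of flasks.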